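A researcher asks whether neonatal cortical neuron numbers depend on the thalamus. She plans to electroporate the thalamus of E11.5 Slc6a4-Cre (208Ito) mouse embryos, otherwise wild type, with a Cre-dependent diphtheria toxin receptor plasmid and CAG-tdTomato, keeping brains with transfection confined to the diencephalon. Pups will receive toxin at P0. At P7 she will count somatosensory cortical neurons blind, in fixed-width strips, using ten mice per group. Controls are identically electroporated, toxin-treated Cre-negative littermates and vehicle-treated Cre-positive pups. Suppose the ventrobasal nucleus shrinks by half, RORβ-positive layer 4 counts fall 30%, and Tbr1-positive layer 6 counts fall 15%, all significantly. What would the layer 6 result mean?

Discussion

Start by establishing which cells the toxin can kill. Slc6a4-Cre is active in sensory thalamus but can also recombine in deep cortical neurons and the raphe, so with a genomic receptor allele, layer 6 loss might be direct killing. Here, however, the receptor comes from a plasmid confined to the diencephalon. Cortical cells that switch on Cre later still have no receptor gene to activate, and ordinary mouse cells are highly resistant. Toxin-treated Cre-negative littermates cover nonspecific toxicity, while vehicle-treated Cre-positive pups cover the genotype and receptor expression.

Next, follow the interval from electroporation to counting. Plasmid is diluted in dividing progenitors, but many ventrobasal neurons leave the cycle around E11.5 and retain it, and the halved nucleus shows that enough receptor persisted. Layer 6 neurons have been born and have settled well before P0, so the lesion cannot have reduced their production. During the following week, though, they lose both nearby thalamic afferents and targets for their own descending axons. Either loss could withdraw support, and this design does not separate them.

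Then consider the fixed-width strips. A deprived somatosensory area may expand less by P7, but tangential compression would pack more neurons into each strip, tending to conceal a deficit. Thinning alone would not lower a count spanning the whole layer. Geometry is therefore a poor explanation for the 15% fall.

What remains is the difference between losing a cell and losing its marker. Thalamic input helps maintain cortical identity, a particular concern for RORβ. Tbr1 is established much earlier and is less likely to depend on that input, although some cells could slip below the detection threshold.

The result would mean, with good confidence, that maintaining normal numbers of Tbr1-positive layer 6 neurons in the first postnatal week depends on the thalamus, as a secondary effect of the lesion. Reduced survival is the likeliest explanation, but she should count all layer 6 neurons with NeuN before describing it as cell loss.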